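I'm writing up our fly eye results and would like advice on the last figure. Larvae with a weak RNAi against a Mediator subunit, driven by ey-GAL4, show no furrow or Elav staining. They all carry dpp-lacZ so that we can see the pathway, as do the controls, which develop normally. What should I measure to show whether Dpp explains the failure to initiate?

First check that initiation still fails without dpp-lacZ. Although harmless in controls, it can worsen a partial knockdown until a stalling furrow never forms. At one temperature, raise driver-only and knockdown siblings, each with and without the reporter, and compare furrow frequency and the Elav-positive share of the eye field. Posterior medial photoreceptors in reporter-free knockdowns would mean that the furrow does start. Build your figure from reporter-free discs, using phospho-Mad for Dpp activity. Trust the reporter only if it leaves severity unchanged in a knockdown mild enough to worsen.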